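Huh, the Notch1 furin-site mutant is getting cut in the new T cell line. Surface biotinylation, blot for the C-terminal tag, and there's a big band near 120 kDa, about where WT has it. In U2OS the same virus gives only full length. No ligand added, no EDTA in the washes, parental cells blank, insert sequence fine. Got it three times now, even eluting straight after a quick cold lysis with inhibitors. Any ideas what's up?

My best bet is that the T cells cut at a remaining site in the S1 loop. Notch1 has other basic residues near the main furin site, so a point mutant can escape cleavage in U2OS yet be cut by a line with more or different convertases. A strong, stable surface band of wild-type size fits that, since a nearby cut would look the same on a gel. Scan your construct for remaining R-X-X-R motifs, including outside the loop, treating them as candidates because folding can hide them.

Next is ADAM cleavage at S2, which gives a fragment only slightly smaller. The T cells may supply their own ligand, or the mutation may loosen the regulatory region, though gamma-secretase normally clears that product quickly. Cutting after lysis is least likely given your precautions.

To separate them, treat overnight with vehicle, 25 to 50 micromolar decanoyl-RVKR-CMK, 5 micromolar GI254023X or 10 micromolar DAPT, then biotinylate. Run wild type alongside on a long 6% gel, both as a size marker and to show the convertase inhibitor worked. Loss with RVKR points to a convertase. Loss with GI254023X and accumulation with DAPT point to S2. Blot the lysates for Val1744 cleaved Notch1 too, since that tells you whether the mutant is signalling.

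For loop cleavage, mutate the candidate site too or delete the unstructured S1 loop, and recheck cleavage and surface expression in each line. For S2, try sparse culture or ligand blockade. If nothing shifts the band, mix mutant U2OS cells with parental T cells before lysis to test for a lysate protease, then map the cut by mass spectrometry. While the band persists, don't credit any T cell phenotype to uncleaved Notch1.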